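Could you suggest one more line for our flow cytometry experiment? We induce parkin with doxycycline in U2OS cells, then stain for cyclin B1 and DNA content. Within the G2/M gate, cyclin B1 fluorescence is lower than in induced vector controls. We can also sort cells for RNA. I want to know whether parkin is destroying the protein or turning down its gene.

Add a line expressing catalytically intact parkin with an N-terminal nuclear export signal. An active-site cysteine mutant can lose repression along with ligase activity, making either mechanism look like degradation.

Verify nuclear depletion by microscopy, adjust doxycycline to equalize parkin levels, and measure fluorescence and mRNA in matching gates. If export restores mRNA while staining stays low, degradation probably contributes. Recovery of both favors repression, provided the fusion remains active and degradation is not nuclear. Inducible systems need their own validation, so check cyclin half-life too.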